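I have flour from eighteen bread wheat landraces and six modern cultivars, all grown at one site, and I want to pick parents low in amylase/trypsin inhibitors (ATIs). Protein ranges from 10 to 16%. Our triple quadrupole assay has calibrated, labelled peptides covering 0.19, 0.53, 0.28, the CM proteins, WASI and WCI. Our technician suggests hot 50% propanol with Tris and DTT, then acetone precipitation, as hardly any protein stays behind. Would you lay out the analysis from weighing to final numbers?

Make room-temperature ammonium bicarbonate your extractant. It dissolves less protein overall, yet should yield more of these minor, salt-soluble inhibitors. The propanol route tends to shortchange 0.19, 0.53 and WASI. Expect similar amounts of 0.28, CM2, CM16 and CM17 either way, and a gain only in the minor WCI. A landrace rich in 0.19 could thus look like a better parent than it is, and labelled peptides would not rescue the result.

Start with a pilot, because results from different laboratories do not all agree. Prepare several contrasting flours by both routes in replicate and examine each ATI, particularly 0.19 and 0.53. If there is a gap, look for the missing material in the acetone supernatant and a further extract of the residue. Include a durum flour, where strong signals for 0.19, CM1, CM17 or WCI would suggest wrong assignments.

For the bicarbonate preparation, weigh out 50 mg and add 0.5 mL of 50 mM ammonium bicarbonate at pH 7.8. Mix for 30 minutes, spin, and save the supernatant. Repeat once, pool the two and vacuum-dry them. Take the material up in a half-and-half mixture of Tris buffer (pH 8.5) and 1-propanol, and introduce your standards. After reduction and alkylation, dry again and carry out an overnight tryptic digestion before injecting.

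Inspect every peptide assignment yourself, since wheat databases contain many redundant entries. The 0.19 and 0.53 proteins are nearly identical, but your absolute calibration lets you find 0.19 by taking the moles of a 0.53-specific peptide away from the moles of shared peptides.

For each inhibitor, calculate mg/g as (nmol in the full extract × molecular mass in kDa) ÷ 50, then add the values. Given your wide protein range, rank the candidates per total protein as well.

Treat all twenty-four flours identically, and describe the results as bicarbonate-extractable ATI, since complete recovery is unproven. If you later need gluten from the same extract, the propanol route is reasonable, provided you flag its ATI totals as likely underestimates.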